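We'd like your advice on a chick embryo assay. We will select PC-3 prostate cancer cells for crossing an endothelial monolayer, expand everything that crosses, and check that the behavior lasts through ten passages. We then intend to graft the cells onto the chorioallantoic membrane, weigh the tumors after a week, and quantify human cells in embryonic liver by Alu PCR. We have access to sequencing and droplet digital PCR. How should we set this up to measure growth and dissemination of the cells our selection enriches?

Build the experiment around comparing who goes onto the membrane with who comes out of each tissue. Tumor weight and Alu signal cannot distinguish one human population from another. A selected line can keep its behavior for months while still holding many genetically parental-like cells, and in mouse grafts of invasion-selected breast cancer cells, those make nearly all the tumors. The enriched cells might have little capacity to form tumors, or they might be outcompeted by their neighbors. I wouldn't predict either way for PC-3 in eggs, so check directly.

1. Sequence the parental and selected cultures and look for a variant specific to the enriched population. Establish its copies per cell, and the total copies of that locus in each population, using sorted cells or clones. If no natural marker turns up, barcoded, characterized clones may serve.
2. Design a human-specific digital PCR assay for the variant and normal alleles. Validate it on known cell mixtures diluted in chick DNA, so that you can convert allele fractions into cell shares and know the detection limit.
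3. Reserve part of the suspension on grafting day and measure the enriched share. An earlier passage may have different proportions.
4. Weigh each tumor, then extract DNA from it and from the matching liver. Keep embryos separate.
5. Run Alu PCR for total human burden and the variant assay for composition. Where a liver has too little human DNA to genotype, record dissemination by the line, with the source population undetermined.
6. Compare every tumor and liver with the grafted suspension, and attribute each only to the populations detected, in their measured proportions.

If the enriched cells persist, report their contribution to growth and spread. If they dwindle, try isolating them, confirm that they still cross endothelium, and graft them alone in your next batch of eggs.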